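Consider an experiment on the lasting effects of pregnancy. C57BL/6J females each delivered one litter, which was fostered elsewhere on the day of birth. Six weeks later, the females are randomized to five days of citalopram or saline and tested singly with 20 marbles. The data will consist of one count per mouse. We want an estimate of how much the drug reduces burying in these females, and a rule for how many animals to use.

Use the ordinary difference between group means, with about 16 × (SD / expected difference)² mice per group.

To see why, let a control mouse bury each marble with average probability p, so that her expected count is 20p. If the drug removes a fraction f of burying, the expected difference is d = 20pf. The signal is therefore proportional to the baseline.

For lactating dams tested with pups, p is roughly 0.05, so even complete suppression changes the count by only about one marble. That is why their litters must be removed for testing. These females gave up their litters six weeks earlier, so neither nursing nor pup presence holds p down. Nonlactating mice often have p near 0.5, where halving burying gives a difference of about five marbles.

With n mice per group, the standard error of the difference is SD × √(2/n). For 80% power at a two-sided 5% level, d must be about 2.8 standard errors. Solving gives n ≈ 16 × (SD/d)², and the standard design stands.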